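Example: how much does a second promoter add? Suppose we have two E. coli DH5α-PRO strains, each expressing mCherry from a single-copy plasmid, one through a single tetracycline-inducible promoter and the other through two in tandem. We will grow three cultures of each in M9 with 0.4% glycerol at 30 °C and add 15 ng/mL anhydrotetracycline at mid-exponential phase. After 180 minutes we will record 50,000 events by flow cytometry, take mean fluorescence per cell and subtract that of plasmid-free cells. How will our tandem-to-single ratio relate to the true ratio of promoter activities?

Our ratio should be a good estimate of the true ratio of promoter activities, taken as the expression each arrangement delivers under these conditions. If the tandem arrangement drives 1.5 times as much expression, we should measure about 1.5.

The reason is that fluorescence per cell is proportional to the rate of mCherry production, and the factors linking the two are shared. Both strains use the same host, reporter, plasmid copy number, medium and inducer dose. A single-copy reporter is a light burden, so they should also grow, and dilute their mCherry, at similar rates.

We might wonder whether 180 minutes is long enough. mCherry takes tens of minutes to mature, and cells in glycerol minimal medium at 30 °C double only every couple of hours or so. Some protein will therefore still be dark, and fluorescence will not have reached its plateau. For this to distort the ratio, though, the strains would have to be at substantially different stages of that rise. They are induced for the same time and mature the same protein, so each reading falls short by nearly the same factor, which cancels on division.

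Autofluorescence would not cancel, because it adds to both readings and pulls their ratio towards one. Subtracting the plasmid-free mean removes it. For instance, illustrative readings of 1,600 and 1,100 with a background of 100 give 1,500 divided by 1,000, or 1.5. With 50,000 events, sampling error in each mean will be tiny, and the variation among the three cultures will set our uncertainty.

The ratio need not be two, since neighbouring promoters can differ in strength or interfere with each other, and that is part of what we are measuring. A result of 1.5 would mean that the second promoter adds about 50% to the output.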